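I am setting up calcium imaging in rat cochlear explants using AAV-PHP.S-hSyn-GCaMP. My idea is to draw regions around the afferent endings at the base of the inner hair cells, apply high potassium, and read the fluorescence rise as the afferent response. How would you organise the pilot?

First establish which cells contain GCaMP. In gerbil cochleae, an opsin vector sharing your capsid and promoter labels inner hair cells besides neurons. That makes rat explants worth checking, because hair cell fluorescence would spill into your regions.

Stain about three treated explants and one untreated explant for GFP and the hair cell marker myosin VIIa. Count all inner hair cells and those exceeding the non-neural background mean plus two standard deviations. Call the signal afferent if neurons are labelled and the row is complete and negative. Otherwise, move your regions to the ganglion cell bodies.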